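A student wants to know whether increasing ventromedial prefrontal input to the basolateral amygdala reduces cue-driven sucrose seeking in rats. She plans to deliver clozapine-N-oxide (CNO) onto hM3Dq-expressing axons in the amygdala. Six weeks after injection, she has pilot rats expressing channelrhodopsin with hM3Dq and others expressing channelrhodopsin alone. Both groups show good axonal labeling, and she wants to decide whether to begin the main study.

**1. What should she predict that CNO will do to transmission?**

She should provisionally predict a drop of about a third in slices. Although hM3Dq excites cell bodies, it can suppress transmission from these terminals. The evidence is scant and inconsistent across labs, so she must check for herself.

**2. How can she find out?**

In amygdala slices without cortical source neurons, she records light-evoked currents near 100 pA at −70 mV in picrotoxin, pairing pulses 50 ms apart every 30 seconds. She takes five stable baseline minutes, adds 10 μM CNO, and averages the final five. She then runs a two-sided test on 100 × (CNO − baseline)/baseline. A reduced first response with a higher second-to-first ratio suggests less release, provided channelrhodopsin-only controls remain unchanged.

**3. Which outcome supports her plan?**

Only increased transmission does. She can then cross receptor expression with drug treatment and monitor locomotion. Otherwise, she should validate an alternative, such as activating retrogradely targeted cell bodies, remembering that this may recruit collaterals.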